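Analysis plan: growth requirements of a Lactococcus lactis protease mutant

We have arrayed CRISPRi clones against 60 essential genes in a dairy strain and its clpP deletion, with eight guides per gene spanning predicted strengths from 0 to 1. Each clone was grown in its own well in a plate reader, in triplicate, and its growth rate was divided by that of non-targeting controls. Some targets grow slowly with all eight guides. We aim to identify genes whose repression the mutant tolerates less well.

Score each gene twice and report the union of the two hit lists. Fit growth against guide strength, leaving the intercept free. Calculate mutant minus parent both averaged over strengths (the area score) and at zero predicted strength. Bootstrap guides and replicates, and accept a candidate if either 95% interval excludes zero.

Area alone can miss targets that are already very sensitive and become more so. Most of their guides halt growth in both backgrounds, so averaging dilutes a gap that only the weakest guides reveal. Candidates found at zero strength therefore need not pass any area threshold.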